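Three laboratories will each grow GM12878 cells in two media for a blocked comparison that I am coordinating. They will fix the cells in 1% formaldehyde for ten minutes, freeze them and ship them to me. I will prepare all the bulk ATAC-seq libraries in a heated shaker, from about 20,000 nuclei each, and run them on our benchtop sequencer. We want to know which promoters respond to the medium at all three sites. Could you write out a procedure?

Set the tagmentation step to 55 °C. The customary 37 °C suits native nuclei, where extra heat lowers transcription start site (TSS) enrichment. In lightly fixed, frozen GM12878 cells the direction reverses, and 55 °C gives about 1.5 times the enrichment. This holds across several buffers and Tn5 sources, so you can adopt it directly.

1. Have every site fix for 10 minutes at room temperature, quench with 0.125 M glycine and wash before freezing.
2. Thaw the cells in batches balanced for site and medium. Lyse for 3 minutes on ice in resuspension buffer containing 0.1% IGEPAL, 0.01% digitonin and 0.1% Tween-20.
3. Wash the nuclei and take about 20,000 in 6.6 µl PBS/0.04% BSA.
4. Add 10 µl 2X Omni or Nextera buffer, 0.2 µl 1% digitonin, 0.2 µl 10% Tween-20, 2 µl water and 1 µl Tn5.
5. Incubate for 30 minutes at 55 °C.
6. Reverse the crosslinks by adding 60 µl Buffer EB containing 0.067% SDS and 1.33 mg/ml proteinase K. Shake at 1,000 rpm for 15 hours at 65 °C.
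7. Purify on columns and amplify with real-time monitoring, for around 10 cycles.
8. Size-select with 0.4X and then 1.5X AMPure beads, and sequence.
9. Review TSS enrichment, fraction of reads in peaks (FRiP) and mitochondrial fraction together. FRiP barely responds to temperature in fixed nuclei, so it will not reveal the improvement by itself.

The hotter reaction produces more mitochondrial reads, which matters when you decide how many libraries to put on a small flow cell. It also moves coverage slightly from enhancers toward promoters, and it restores only part of the signal that fixation takes away. For your promoter comparison that is a good trade, so tagment every sample from all three sites at 55 °C.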